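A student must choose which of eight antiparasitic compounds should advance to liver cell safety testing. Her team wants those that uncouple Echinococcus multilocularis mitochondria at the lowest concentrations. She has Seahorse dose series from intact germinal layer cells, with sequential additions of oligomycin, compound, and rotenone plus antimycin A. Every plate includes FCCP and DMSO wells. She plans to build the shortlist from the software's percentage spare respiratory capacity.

**Why might her shortlist be arbitrary?**

The software subtracts the final rate as non-mitochondrial and divides by corrected basal respiration. These cells can respond to uncouplers yet be unaffected by rotenone and antimycin A. The denominator can then be tiny or negative, scrambling the order.

**What should she check before ranking anything?**

She should compare the inhibitors with vehicle and confirm that the same stocks suppress mammalian respiration, since only one laboratory has reported this behavior. A clear drop to a plateau in parasite cells permits the normal correction. No response means that the mitochondrial fraction is undetermined and she should omit the subtraction.

**How should she then choose compounds?**

For every well, she divides the rise at compound injection by the immediately preceding rate, checking that this rate is well above cell-free background. She plots these fractions against concentration alongside the controls, using at least three independent experiments. Equal peaks can conceal unequal potency, so she favors compounds active at lower concentrations. She advances those that also reduce TMRE fluorescence per aggregate area, indicating depolarization.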